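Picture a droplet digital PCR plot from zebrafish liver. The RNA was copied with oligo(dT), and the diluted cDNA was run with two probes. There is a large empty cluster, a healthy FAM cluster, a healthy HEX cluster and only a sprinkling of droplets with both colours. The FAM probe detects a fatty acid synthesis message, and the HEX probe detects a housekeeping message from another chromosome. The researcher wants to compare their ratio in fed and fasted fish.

Two sequences share droplets more often than chance predicts when they travel on the same molecule. That is how droplets can report RNA integrity, and it is why incomplete reverse transcription can pass for degradation. If these probes sat at opposite ends of one long message, oligo(dT) cDNA could badly undercount intact copies. One-step chemistry can undercount too, and since laboratories disagree on performance, you would test either against RNA whose integrity you already knew.

Here, though, the probes detect products of different genes. They were never joined, so there was no linkage to lose. If each colour occupies a tenth of the droplets, you expect both in about a hundredth. A sprinkling is just right.

So carry on normally. Check the negative controls and set your thresholds. For each colour, take minus the natural logarithm of the fraction of droplets lacking it, which gives copies per droplet. Divide the FAM value by the HEX value for each fish, confirm that fasting leaves the housekeeping message stable, and compare the groups.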